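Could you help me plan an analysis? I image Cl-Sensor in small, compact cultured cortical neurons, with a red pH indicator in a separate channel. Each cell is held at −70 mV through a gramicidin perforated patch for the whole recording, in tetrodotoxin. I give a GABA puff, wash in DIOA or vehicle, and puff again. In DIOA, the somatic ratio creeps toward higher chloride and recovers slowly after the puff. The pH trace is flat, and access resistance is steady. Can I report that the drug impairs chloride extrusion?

Yes, that is the natural reading, and the standard analysis will serve.

A rise under a chloride blocker needs extra work when the membrane potential is free to move, because the drug may depolarize the neuron and draw chloride in through routes that remain open. Your compact cells are held at −70 mV throughout, so the drug cannot depolarize the soma you are measuring. You have no need for current-clamp or chloride-substitution experiments to pursue that possibility. Your pH channel also answers the usual worry about acid quenching YFP.

Here is how I would proceed.

1. Subtract background from each channel and calculate the somatic ratio. Convert it to concentration if you have a calibration, since the sensor's response is not linear.
2. Average a stable stretch before the drug and another after the ratio settles. Report the difference as the baseline shift.
3. Measure each GABA peak from the baseline immediately before that puff. Higher internal chloride reduces the driving force for entry, so a somewhat smaller peak need not mean receptor block.
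4. Fit each recovery with C(t) = B + A × exp(−t/τ), where B is the local baseline, A is the amplitude and τ is the time constant. Begin once GABA has washed away. If the trace hardly decays, report the fraction recovered at a fixed time instead.
5. Calculate each cell's change in baseline, peak and recovery, and compare DIOA with vehicle over the same interval. Account for cells that came from the same culture preparation.

Give recovery the most weight, because it speaks most directly to clearance. If the higher baseline and slower recovery hold up against vehicle, report impaired chloride extrusion. Describe it as consistent with KCC2 inhibition, since DIOA has other targets, and add a second inhibitor if you want to name the transporter more firmly.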